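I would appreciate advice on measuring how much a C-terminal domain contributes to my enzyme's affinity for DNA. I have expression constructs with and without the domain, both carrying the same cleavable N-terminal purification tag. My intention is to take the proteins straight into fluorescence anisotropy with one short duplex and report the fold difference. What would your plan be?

Remove both tags, purify the proteins identically until free of nucleic acid, and titrate against 1 nM labelled 20, 40 and 60 bp duplexes.

Your design gives a misleading answer for at least one enzyme. Its tag weakens just the truncation, producing a roughly sixfold gap on short DNA. With tags gone, a gap appears only on longer DNA, so cleavage alone would miss the domain's contribution.

In cells, compare N-terminal and C-terminal fusions of both proteins. For your report, give the untagged fold difference at each length.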